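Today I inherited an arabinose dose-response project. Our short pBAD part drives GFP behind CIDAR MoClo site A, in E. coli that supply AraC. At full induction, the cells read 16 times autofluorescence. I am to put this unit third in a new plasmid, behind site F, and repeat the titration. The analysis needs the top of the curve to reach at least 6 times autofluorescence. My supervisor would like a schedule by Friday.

I was going to budget only for assembly, but the move changes the scar beside the promoter, and short promoters are sensitive to their upstream DNA. F is a poor junction for pBAD, so I should allow for roughly a tenfold loss. Using 1 + (B - 1)/f, with brightness B = 16 and fold loss f = 10, I get 2.5 times autofluorescence. That would not do.

I will ask to keep site A. Failing that, I will measure the reporter behind F before promising dates. If it is too dim, I need a screened spacer, since one designed to be inert could be just as bad.

I will insert 36 random bases between F and pBAD by inverse PCR, using two 5'-phosphorylated primers with 18 degenerate bases each, then DpnI and blunt ligation. I will screen about two 96-well plates with and without arabinose, looking for geometric means that match the original in both states. After retesting and sequencing, I will check the chosen part behind another junction and in the final plasmid.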